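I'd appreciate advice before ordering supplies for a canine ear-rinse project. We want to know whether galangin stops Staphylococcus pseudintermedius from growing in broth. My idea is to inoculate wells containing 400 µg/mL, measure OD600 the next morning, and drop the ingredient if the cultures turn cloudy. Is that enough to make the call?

Replace the single dose with twofold steps across about 8–512 µg/mL. In Staphylococcus aureus broth cultures, galangin inhibits within a narrow window, and turbidity returns at two to four times the minimum inhibitory concentration. Cloudiness at 400 µg/mL could therefore conceal activity further down. Labs differ on this pattern, and yours is another species, so let your own isolate show the shape of its response. Subtract a cell-free galangin blank at each dose and read every well at 20–24 hours. Keep galangin as a candidate if any concentration prevents growth.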